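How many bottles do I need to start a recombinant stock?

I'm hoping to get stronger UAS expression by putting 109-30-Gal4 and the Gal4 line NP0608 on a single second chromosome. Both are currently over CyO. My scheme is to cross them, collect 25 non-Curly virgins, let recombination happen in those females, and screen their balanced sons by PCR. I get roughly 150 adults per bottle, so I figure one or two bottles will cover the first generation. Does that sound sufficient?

Your scheme stops at the first generation. The 109-30-Gal4 element is inserted in *sickie* (*sick*), and NP0608 is a lethal *sick* allele that it fails to complement. Your estimate assumes one third non-Curly adults, but you should expect essentially none. Even with a surviving female, recombination between two insertions in one gene would be very rare.

Here is how to choose a workable partner.

1. Start with the host genes, and count 109-30-Gal4 as a *sick* mutation in every scheme you draw. If a candidate partner is unmapped, locate it by splinkerette PCR. Digest its genomic DNA with BstYI, ligate the adaptors, amplify in two nested rounds and sequence the flank.

2. Back up that location with a complementation cross to a lethal allele of the candidate gene, and see whether expression matches an independent Gal4 insertion in it. Plenty of insertions do no detectable harm.

3. Run a small cross before committing bottles. When both parents are over CyO, the chance of getting no straight wings in n flies despite full viability is (2/3)^n, which is below 1% by twelve flies. A count of zero puts their frequency below roughly 3/n at 95% confidence. You can check your original pair this way, since the evidence is too thin to exclude escapers. Don't assume that every other *sick* allele behaves identically.

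4. If the class lives, size the cross. Its share of adults is f = v/(2 + v), where v is viability relative to curly siblings. You need 2N/(Af) bottles for N females at A adults each. Your one-bottle figure holds only at v = 1.

5. If it dies, change the design. To compare the two patterns, cross each driver to a reporter on its own. For more signal, try a stronger UAS construct. To reduce *sick* function deliberately, use RNAi with temperature-sensitive Gal80 or marked clones.

Whichever driver you settle on, put it in your controls too.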